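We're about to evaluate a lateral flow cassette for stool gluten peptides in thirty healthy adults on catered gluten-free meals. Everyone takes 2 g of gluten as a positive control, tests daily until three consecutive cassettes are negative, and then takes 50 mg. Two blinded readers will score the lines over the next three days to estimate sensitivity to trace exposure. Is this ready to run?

Your second phase begins whenever the first signal drops out of sight. With anything shed irregularly, such a rule can be triggered during a lull, leaving the remainder to arrive in the next phase. In your design the positive control could supply some of the lines attributed to 50 mg, flattering the cassette.

By ELISA, peptides from 2 g can reappear after several negative days, a week or more after dosing, at concentrations typical of a new small dose. Uneven distribution in stool may contribute. A less sensitive cassette might miss some rebounds, but it might also turn negative sooner and bring the second dose forward. For your device, then, this is a suspicion to test.

Make two changes first. Require both negative stools and a wait of more than a week, with fourteen days a cautious, unvalidated choice. Then give some participants an empty second capsule, keeping the same negative-stool rule and sampling times. Their positive fraction, c, estimates carryover. If q is the positive fraction among those given 50 mg, and the two sources act independently, report sensitivity as (q − c)/(1 − c).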